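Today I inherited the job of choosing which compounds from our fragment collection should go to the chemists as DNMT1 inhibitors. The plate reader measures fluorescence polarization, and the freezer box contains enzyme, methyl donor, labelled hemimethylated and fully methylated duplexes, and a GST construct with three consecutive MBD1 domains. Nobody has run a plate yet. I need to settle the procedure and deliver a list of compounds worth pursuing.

My habit would be to do everything in one buffer with 150 mM NaCl, but there this reader binds substrate and product about equally. Inhibited and uninhibited wells would look alike. The extra domains probably add nonspecific electrostatic binding, so getting the detection salt high enough comes first.

I'll start at 400 mM NaCl and 1.5 µM reader, with 10–20 nM probe in 20 mM HEPES, pH 7.4, plus 0.5 mM each of EDTA and DTT. That recipe comes from a single DNA sequence, and other labs' findings vary, so I must check it with our materials. I can't count on competitor DNA instead, because that hasn't been tested.

First, I'll titrate reader against each duplex at several NaCl concentrations from 150 to at least 400 mM. I need to reach several micromolar, or the weaker binding at high salt could look like failure.

Second, I'll fit the two dissociation constants and calculate r = Kweak/Ktight. I want a salt level with a large r where the fully methylated duplex still approaches saturation.

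Third, I'll put the reader near √(Kweak × Ktight). With simple binding and excess reader, my window is (√r − 1)/(√r + 1) of the full span, so tenfold selectivity buys about half.

Fourth, I'll read mixtures containing 0–100% product after 10–15 minutes and confirm a straight line.

The enzyme needs its own buffer because salt inhibits it. I'll run reactions without NaCl and add an equal volume of double-strength detection mix, which is 3 µM reader in 800 mM NaCl if the starting recipe holds. This stops the reaction, makes the reader selective, and frees the probe from DNMT1, whose binding would inflate polarization.

Finally, I'll test each hit on an enzyme-free 1:1 mixture of substrate and product. Compounds that shift that signal interfere with detection, so I'll hold them back from the chemists. If we ever change the reader construct, I'll optimize salt again.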